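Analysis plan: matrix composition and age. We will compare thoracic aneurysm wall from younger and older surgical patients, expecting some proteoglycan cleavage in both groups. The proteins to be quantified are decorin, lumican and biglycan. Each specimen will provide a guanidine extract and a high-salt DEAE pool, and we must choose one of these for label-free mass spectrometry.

The choice depends on whether the column retains what we intend to measure. In aneurysmal aorta, the high-salt pool under-represents the G1 domains of versican and aggrecan, and a study of their total extractable G1 would need unfractionated material. Neither is among our outcomes. Decorin, lumican and biglycan are enriched in the high-salt pool from this tissue, and whole-protein values work for all three. Using the extract would sacrifice that enrichment for no benefit to our question.

Extracts will be dialysed against 20 mM HEPES, 150 mM NaCl, pH 7.5, and loaded on DEAE. We will collect the late peak at 650–900 mM NaCl, confirming its position by 280 nm absorbance and dimethylmethylene blue. The same pooling rule will apply to both age groups. After deglycosylation, each pool will receive trypsin at 1:10 enzyme to protein for overnight digestion at 37 °C.

We will analyse the high-salt pool and compare the age groups using one whole-protein intensity for each of the three proteoglycans.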